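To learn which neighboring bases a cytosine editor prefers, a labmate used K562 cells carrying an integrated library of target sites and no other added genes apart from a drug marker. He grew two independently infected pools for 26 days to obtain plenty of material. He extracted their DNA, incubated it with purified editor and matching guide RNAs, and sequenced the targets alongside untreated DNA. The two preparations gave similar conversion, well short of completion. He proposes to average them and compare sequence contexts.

The proposed analysis is sound. The detail worth checking is the 26 days of culture, since long growth can distort some base editing measurements.

That happens when dividing cells express the editor constitutively. If its activity carries a cost, the least active cells can gain ground, and after roughly three weeks the population may show less editing and poorer reproducibility despite ample coverage. Those experiments call for a time course, with reads pooled over a stable stretch, provisionally days 10–17.

In this experiment, all the editing took place in a tube after the DNA had been extracted. No cell contained the editor, and nothing divided between the reaction and the readout. Culture may have changed how abundant each target is, but it could not have selected against edited copies.

He should go ahead. He can retain well-covered targets, divide converted reads by total reads at each cytosine, subtract the untreated background and average the two preparations. Comparing contexts at matched protospacer positions will then describe the enzyme's preferences under his reaction conditions.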